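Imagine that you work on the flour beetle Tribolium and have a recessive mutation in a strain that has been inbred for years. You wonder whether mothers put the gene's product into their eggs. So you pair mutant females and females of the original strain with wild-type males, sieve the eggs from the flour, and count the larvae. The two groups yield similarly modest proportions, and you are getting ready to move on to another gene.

Each larva you count has passed through fertilization, nuclear divisions and all of later development, and a failure anywhere leaves the same blank in your notebook. Inbreeding might stop eggs at the first division, while your mutation disrupts later ones. The totals can match even though the gene matters.

So add heterozygous sisters, and keep the original strain too, because sisters can mask recessive background trouble. If those controls hatch differently, look inside the eggs. Fix brief collections at two early ages, stain the nuclei, and estimate the cycle as one plus the base-two logarithm of their number, while divisions remain synchronous.

Fit an ordinal logistic regression of cycle on mother's genotype and egg age, correcting for three pairwise comparisons. Now comes the crucial move. Find where the original strain stalls, set those embryos aside in every group, and fit again. Show both results and the fractions excluded. You are looking for controls that converge while the mutant stays apart.

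If both defects share a stage, you must outcross or rescue. Support here is slim and comes from flies, so establish the timing with your own beetle controls.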